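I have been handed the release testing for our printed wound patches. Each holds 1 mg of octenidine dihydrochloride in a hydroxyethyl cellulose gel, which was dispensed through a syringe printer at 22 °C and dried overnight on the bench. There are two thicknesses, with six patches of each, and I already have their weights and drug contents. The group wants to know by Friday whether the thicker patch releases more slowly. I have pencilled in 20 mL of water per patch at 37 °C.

Is water good enough? I would doubt it for a melt print, because heating to around 220 °C can leave octenidine poorly water-soluble, though still active. Then I would measure the heated drug's solubility and start with 2 wt% Tween 20. But these patches were printed at 22 °C and dried without heat, so the purchased salt's solubility applies. Complete release would give only 0.05 mg/mL, comfortably below a third of saturation. I will keep the water, shake the vials at 37 °C, and compare the two cumulative release curves as usual.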